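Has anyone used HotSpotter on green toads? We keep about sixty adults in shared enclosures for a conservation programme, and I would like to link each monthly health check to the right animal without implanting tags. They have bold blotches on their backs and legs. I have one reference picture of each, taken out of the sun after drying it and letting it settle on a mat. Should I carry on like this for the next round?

A picture of a toad records pigment together with the highlights and shadows that light makes on warts and muscles. HotSpotter extracts features from all of these, although the lighting effects shift between sessions. Drying and shade still leave relief shadows, and a settled toad also tucks away much of its leg pattern.

I would retake the references underwater, where gloss and shadows are much weaker. Rinse each toad separately, and fill a plain dish with just enough clean, amphibian-safe water to cover it. Have a colleague dip it briefly, back upwards, holding the ankles and coaxing the legs rearwards into the same pose each time. Avoid twisting, full extension and fingers over blotches. Photograph the entire toad from overhead through still water, with direct light blocked and no flash. Change the water when grit or bubbles appear. Leave frail animals unrestrained in the water and review at least ten suggestions for them.

This approach comes from agile frogs, so it needs checking in toads. Rephotograph individuals whose identities you know, search the full collection and count how often the right animal misses first place.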